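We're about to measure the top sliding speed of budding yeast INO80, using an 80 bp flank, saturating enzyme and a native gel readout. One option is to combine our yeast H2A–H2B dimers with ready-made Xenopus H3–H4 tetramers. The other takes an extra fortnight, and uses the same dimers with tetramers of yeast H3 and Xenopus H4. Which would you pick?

Both substrates are only partly native to the enzyme. When several parts of a partner each affect activity, correcting one leaves the penalty from the others, probably by continuing to favour a less active state. Which parts count has to be learned by experiment.

For INO80, yeast H2A–H2B and yeast H3 each give about sevenfold, together making up a roughly 45-fold advantage over all-Xenopus nucleosomes. Your quicker option would therefore understate the speed about sevenfold. Don't rely on flank-length dependence to expose this, as it looks normal even on all-Xenopus nucleosomes, which hide the enzyme's nucleotide-dependent rearrangement.

Spend the fortnight, so that H2A, H2B and H3 all match the enzyme. Xenopus H4 is fine, altering rates no more than twofold. Use 40 nM enzyme with 10 nM nucleosomes and 1 mM ATP, and sample at 10°C, because at 30°C the reaction is almost over in 15 seconds.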